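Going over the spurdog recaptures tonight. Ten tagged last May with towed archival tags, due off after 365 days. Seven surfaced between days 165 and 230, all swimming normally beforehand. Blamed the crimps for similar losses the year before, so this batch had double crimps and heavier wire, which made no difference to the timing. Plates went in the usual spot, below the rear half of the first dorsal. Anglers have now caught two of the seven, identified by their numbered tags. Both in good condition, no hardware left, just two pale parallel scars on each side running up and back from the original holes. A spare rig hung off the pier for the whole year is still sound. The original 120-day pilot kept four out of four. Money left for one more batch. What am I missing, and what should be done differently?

The wires are most likely cutting out through the fish, because the usual spot offers only thin muscle. Paired scars running up and back follow the tag's pull, with tissue healing behind the migrating wire. That explains why stronger hardware changed nothing and the pier rig survived. The pilot simply ended before losses began.

For the last batch:

1. Move the plates forward so the front wire passes through the cartilage just where the first dorsal spine starts, with the rear wire in the muscle behind. Cartilage resists the wire's migration and should feel firmer to the needle. Avoid the hard spine itself and the backbone below. Dissecting a few similarly sized carcasses and comparing both sites under repeated loading will check placement, though it can't mimic months in living tissue.
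2. Spread the load with sleeved pins and broad, padded plates, fitted to stop rocking without squeezing the skin.
3. Reduce the pull with the smallest suitable tag and the shortest tether that keeps it clear of the fin and body.
4. Keep releases at 365 days, since the cartilage anchor can hold for a year in large adults. It's less certain in fish under about a metre, so for those you could set about half to 150 days, before the earliest loss, though these won't tell you whether the fix worked.

Before ordering, check any recovered rigs, as closed loops with intact crimps would confirm pull-out, and see whether the other three fish were larger or wired further forward.

If you can't place the wire safely in the cartilage, set everything to 120 to 150 days and split deployments across seasons. Fin-mounted loggers are the fallback for full-year records, but depend on recaptures.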